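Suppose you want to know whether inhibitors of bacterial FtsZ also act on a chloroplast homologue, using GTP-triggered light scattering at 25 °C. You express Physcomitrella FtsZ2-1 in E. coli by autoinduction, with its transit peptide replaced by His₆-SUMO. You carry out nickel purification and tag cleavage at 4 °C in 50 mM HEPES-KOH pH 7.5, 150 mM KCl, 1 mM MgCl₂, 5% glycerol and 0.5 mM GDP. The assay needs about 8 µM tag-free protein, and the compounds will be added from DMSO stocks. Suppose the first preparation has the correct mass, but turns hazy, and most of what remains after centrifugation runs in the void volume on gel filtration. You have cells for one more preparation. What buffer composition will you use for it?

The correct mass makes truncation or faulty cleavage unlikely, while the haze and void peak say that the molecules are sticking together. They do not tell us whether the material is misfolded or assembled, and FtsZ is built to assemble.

Proper assembly is unlikely in the cold with GDP and no added GTP, however, so aggregation is the better reading. What is left to change when nucleotide and glycerol have not prevented it? The main choices are pH and salt. An acidic protein carries some charge at pH 7.5, but that need not be enough to keep it dispersed, and extra salt would screen whatever repulsion it has.

The symptoms cannot specify the remedy. It has been found experimentally that this particular FtsZ needs unusually alkaline conditions, around pH 10, and still polymerises there. Higher salt tends to precipitate it, and sodium inhibits it. General FtsZ practice would not predict this combination.

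I would lyse and purify in 50 mM glycine adjusted to pH 9.5 with KOH, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol, including 0.5 mM GDP for cleavage. Run the assay in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Cleave a small portion first, and check that it stays in the supernatant and responds to GTP. I am fairly confident in alkaline, modest-salt conditions, though the exact optimum is uncertain and the evidence on solubility is only qualitative.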